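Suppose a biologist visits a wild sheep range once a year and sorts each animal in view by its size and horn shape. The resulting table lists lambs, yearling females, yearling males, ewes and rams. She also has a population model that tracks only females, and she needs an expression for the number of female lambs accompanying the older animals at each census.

Let the herd contain L lambs, A adult females and, assuming equal sexes, Y yearlings of each sex. Some unknown number m of yearlings are written down as ewes. The apparent ratio, L / (A + m), therefore runs low and fluctuates with m.

The yearling columns retain 2Y − m animals. Adding them to the recorded ewes cancels m, giving R = L / (A + 2Y).

Rearranging and halving gives female lambs = 0.5 × R × (A + 2Y). The model must therefore apply R twice to each yearling female, although she does not breed, to recover all the lambs.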